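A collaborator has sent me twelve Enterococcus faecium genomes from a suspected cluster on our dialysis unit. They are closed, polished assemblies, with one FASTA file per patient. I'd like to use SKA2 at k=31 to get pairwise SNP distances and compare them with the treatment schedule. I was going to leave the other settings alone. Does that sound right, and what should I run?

Run `ska build` on the FASTA files at k=31 with the other defaults, then run `ska distance` on the output. The minimum k-mer count can hide real SNPs when the input is shallow reads, below about 30×. You have finished assemblies, to which count filtering does not apply, so there is no threshold to tune.

Compare the distances with the treatment schedule as planned. In your report, note the input type and k, along with the usual limit that SNPs in repeats or within 15 bases of another variant can be missed.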